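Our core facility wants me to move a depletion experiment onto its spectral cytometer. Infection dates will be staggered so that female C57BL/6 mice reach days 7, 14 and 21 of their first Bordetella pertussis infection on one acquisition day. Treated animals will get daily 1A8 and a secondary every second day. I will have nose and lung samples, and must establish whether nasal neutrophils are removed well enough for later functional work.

A different cytometer leaves the biology unchanged. Under this regimen, Siglec-F+ neutrophils in the nose remain reduced over three weeks, whereas Siglec-F− neutrophils respond less consistently. However good the unmixing, one neutrophil gate could hide the remaining subset. The mechanism is unsettled, and labs have obtained differing results, so this run must test the pattern in our colony.

First, I will write down an acceptable depletion threshold for each subset. Every staggered cohort needs its own infected controls, given isotype plus the same secondary. Sharing an acquisition day does not make a day 7 control suitable for a day 21 mouse.

Second, each animal will get 1.5 µg of PE-conjugated anti-CD45 in 200 µl PBS intravenously, 10 minutes before euthanasia. Excluding blood cells matters especially in lung, where only about half of Siglec-F− neutrophils are tissue-resident.

Third, I will stain the surface markers, giving Siglec-F a fluorochrome that no dump marker shares. Ly6G comes after fixation and permeabilisation, since 1A8 will have masked it on the surface. This is a usable protocol, with no demonstrated advantage over alternatives.

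Fourth, I will take CD11b+ Ly6G+ events negative for the intravenous label and separate them by Siglec-F. This split is the essential step. I will tabulate percentages and absolute counts by subset, tissue and infection day.

Fifth, I will compute 100 × (1 − mean treated count / mean count in that cohort's controls) for each subset, with a confidence interval. These figures measure the depletion, but cannot strengthen or explain it.

An interval crossing its threshold goes down as inconclusive. If one subset misses, I will neither exclude its role nor give the other sole credit. If both miss, I will troubleshoot first. I will approve the regimen as depleting both only if both nasal intervals exceed their thresholds in all three cohorts.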